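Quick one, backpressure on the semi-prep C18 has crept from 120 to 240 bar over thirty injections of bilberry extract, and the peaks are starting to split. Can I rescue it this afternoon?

Probably, yes. Rising pressure with split peaks usually means extract has fouled the guard or inlet frit.

1. Remove the guard and recheck the pressure. If it returns to normal, replace the cartridge and you may be done. Check without the column too, to exclude a blocked line or filter.
2. If it's the column, reverse it, provided the maker allows this, and run straight to waste at a quarter to half your usual flow.
3. Flush with five to ten column volumes each of 5% acetonitrile in water, acetonitrile and isopropanol. One volume is roughly 13 mL for a 250 × 10 mm column, so allow a few hours. Slow down for isopropanol, which is viscous, and warm to 40 °C if you can.
4. Return through acetonitrile, restore the normal direction, equilibrate and inject a small amount of a known sample.

If pressure stays high, replace the inlet frit if it's serviceable. If pressure recovers but peaks still split with sample dissolved in starting mobile phase, the bed probably has a void and the column needs replacing.

To stop it recurring, clean the extract on a C18 SPE cartridge, then spin and filter at 0.45 µm just before injection. Do that after diluting into starting mobile phase, so anything that precipitates ends up on the filter.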